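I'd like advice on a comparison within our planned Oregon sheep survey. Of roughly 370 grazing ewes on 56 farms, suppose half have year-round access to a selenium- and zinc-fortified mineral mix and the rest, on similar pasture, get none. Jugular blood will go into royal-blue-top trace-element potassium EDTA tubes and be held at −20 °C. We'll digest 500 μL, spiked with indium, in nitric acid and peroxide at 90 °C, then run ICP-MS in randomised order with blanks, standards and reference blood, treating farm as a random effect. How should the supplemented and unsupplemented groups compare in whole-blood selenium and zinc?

The collection tube matters in trace-element work, particularly for zinc, which can leach from ordinary stoppers and additives. Your royal-blue-top tubes are made to minimise that contamination. Any residual contribution should be tiny beside whole-blood zinc, which is roughly a few milligrams per litre, and negligible for selenium. Both groups also use the same tubes, so these will not create or hide a meaningful difference.

Whole-blood selenium should be clearly higher in the supplemented ewes. Much of Oregon's forage is low in selenium, and blood concentrations follow intake closely. Most of it is carried in red cells, largely in glutathione peroxidase, so it reflects supply over the preceding months and should respond well to year-round access. Unsupplemented flocks on low-selenium ground may be marginal or deficient. Expect some overlap, since soils, mix formulations and individual consumption vary.

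Zinc should differ little, if at all. Sheep regulate its absorption and excretion closely, and most whole-blood zinc sits in red-cell enzymes such as carbonic anhydrase, which change little with additional intake. Unless the pasture is markedly zinc-deficient, fortification will barely move the concentration.

With 56 farms and farm treated as a random effect, you are well placed to detect the likely pattern of substantially higher selenium with supplementation and similar zinc in the two groups.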